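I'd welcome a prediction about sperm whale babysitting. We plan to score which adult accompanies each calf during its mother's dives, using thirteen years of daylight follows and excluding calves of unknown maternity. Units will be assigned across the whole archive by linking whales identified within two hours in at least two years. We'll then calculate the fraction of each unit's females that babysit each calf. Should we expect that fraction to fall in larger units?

It may fall, but notice that you would be comparing behaviour at particular times with membership gathered over the entire record. A roster that keeps every connection applies late partnerships to earlier years, and treats occasional companions as permanently available.

Suppose two units gradually joined. For a calf born beforehand, your denominator would include females that were usually elsewhere. Two matrilines that often separate would cause a similar problem. Lumping makes the unit larger and its babysitting fraction smaller together, so you could conclude that females in big units help less, when they were simply absent. How much this affects your population can't be predicted from the pooled list.

The two-hour, two-year rule accumulates links without recording whether the whales usually live together. Checking for a single connecting pair is insufficient, because whole sets can become cross-linked. Before fixing your denominators, calculate half-weight indices with daily sampling for every well-observed year. Look for modularity above roughly 0.3, and tabulate days together and apart. If company rises and falls, retain one unit and label its modules. If it climbs from separation to near constancy, preserve the original units, note when they joined, and score earlier calves against their original unit.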